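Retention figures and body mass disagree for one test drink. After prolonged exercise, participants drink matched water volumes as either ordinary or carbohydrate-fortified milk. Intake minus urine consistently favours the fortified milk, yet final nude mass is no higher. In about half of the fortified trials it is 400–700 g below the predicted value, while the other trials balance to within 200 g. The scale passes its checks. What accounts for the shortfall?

The likeliest explanation is unrecorded stool water. Added carbohydrate on top of milk's lactose can exceed absorption after prolonged exercise, causing loose stools in some trials. Unabsorbed water never reaches the kidneys, so intake minus urine counts it as retained. Fluid still in the gut would register on the scale, so the missing mass has either left the body or never entered it.

Check these in order:

1. Look for bowel movements, including any urine passed uncollected with them. Ask participants directly, and see whether the shortfalls recur in the same people or coincide with cramps or urgency.
2. Check for unfinished drink or vomiting, since the richer milk is harder to tolerate. Weigh bottles before and after.
3. Consider continued sweating, although it fits the split pattern poorly. Standardise the cooldown and towel participants dry.

Next time, weigh participants nude hourly and immediately before and after every toilet visit, collecting urine separately and scoring stools on the Bristol scale. A sudden drop beyond the urine mass identifies stool, whereas steady drift suggests evaporation. Use total drink mass, including solids, to predict body mass, and water content for fluid balance.

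If stool closes the gap, subtract its water from retention and keep those trials in the analysis. Then try less carbohydrate, slower drinking or lactose-free milk.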